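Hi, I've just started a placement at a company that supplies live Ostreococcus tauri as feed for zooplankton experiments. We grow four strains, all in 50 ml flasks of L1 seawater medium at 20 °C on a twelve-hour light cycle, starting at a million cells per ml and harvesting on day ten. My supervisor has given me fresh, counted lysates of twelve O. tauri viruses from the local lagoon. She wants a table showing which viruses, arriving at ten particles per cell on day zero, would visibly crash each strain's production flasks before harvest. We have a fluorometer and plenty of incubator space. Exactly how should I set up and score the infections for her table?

The table is meant to predict what happens in production flasks, and with ample incubator space I can simply use those flasks. Each holds fifty million cells, so it needs 500 million particles. Twelve viruses on four strains in triplicate makes 144 flasks, plus twelve uninfected controls, and takes six billion particles of each virus, a modest amount of lysate.

Not every counted particle will be infectious, but she specified particles, so adjusting to infectious units would change her question. The lysates also bring spent medium, debris and probably bacteria. At typical titres the added volume is small, and nutrient carryover hardly matters in rich L1. Any chlorophyll in the debris will be included in a reading taken just after inoculation. A few surviving host cells would be far too scarce to hide the initial collapse of fifty million.

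Could I mistake something else for a crash? Fluorescence per cell varies over the light cycle, but reading at a fixed hour alongside controls handles that. A virus might kill at this dose without propagating well, yet that still ruins a flask and belongs in the table. Resistant Ostreococcus can grow back after lysis, so I should score the whole curve, since a flask that clears on day four has crashed even if it is greening by harvest. Slower growth alone is not a crash, so I will require an actual decline.

I'm confident the direct test will do. I'll run triplicate 50 ml flasks per pairing under production conditions, adding ten particles per cell on day zero, with triplicate uninfected controls per strain. I'll record fluorescence and appearance at the same hour daily through day ten. A crash means visible clearing with fluorescence falling below 20% of the matched control. Each entry will give flasks crashed out of three, the day, and any regrowth.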